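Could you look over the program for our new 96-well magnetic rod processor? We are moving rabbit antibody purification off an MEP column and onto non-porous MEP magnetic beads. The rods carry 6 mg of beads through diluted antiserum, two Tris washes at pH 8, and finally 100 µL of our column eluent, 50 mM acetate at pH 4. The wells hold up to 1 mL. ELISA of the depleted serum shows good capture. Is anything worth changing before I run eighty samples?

Change both the buffer and the volume in the last plate. Your beads end up at 60 mg/mL, where a dilute eluent that works on a column can leave most of the antibody behind. Dropping to pH 3.5 is unlikely to rescue it.

1. Fill the elution wells with 300 µL of 0.5 M acetate, pH 4, giving 20 mg/mL. Expect around three quarters to come off, whereas 100 µL of the same buffer would free only about half.
2. Program ten minutes of mixing, and confirm that the beads disperse fully after leaving the rods.
3. Add a second elution plate if you can accept the dilution. That should bring the total to roughly nine tenths.
4. Run one pilot row spanning 0.05–1 M acetate first, because not every lab sees the same behavior. Divide eluted IgG by bound IgG, which is the feed less the unbound and wash amounts.

Keep the lowest strength that gives enough antibody, and look for albumin on a gel. Purity falls as acetate rises, and 1 M eluates may precipitate after freezing and thawing.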